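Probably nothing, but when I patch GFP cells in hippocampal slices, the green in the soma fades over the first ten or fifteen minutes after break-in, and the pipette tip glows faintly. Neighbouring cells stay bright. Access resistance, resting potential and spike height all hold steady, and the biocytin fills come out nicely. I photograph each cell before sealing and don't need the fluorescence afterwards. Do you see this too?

That is normal in whole-cell recording, and nothing is wrong. Soluble GFP is a small protein, about 27 kDa, so after break-in it diffuses into the much larger volume of the pipette. That explains both the fading soma and the glowing tip, and ten to fifteen minutes is a typical timescale. It is the same exchange that carries biocytin into the cell.

The bright neighbours argue against photobleaching, and your steady access resistance, resting potential and spike height show that the cells are healthy. Since you photograph each one before sealing, you already have the evidence that it was GFP-positive, so carry on as you are.

When you process the fills, the recorded cell may look GFP-negative, so use your photograph to establish its identity and don't exclude it on the fixed tissue.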